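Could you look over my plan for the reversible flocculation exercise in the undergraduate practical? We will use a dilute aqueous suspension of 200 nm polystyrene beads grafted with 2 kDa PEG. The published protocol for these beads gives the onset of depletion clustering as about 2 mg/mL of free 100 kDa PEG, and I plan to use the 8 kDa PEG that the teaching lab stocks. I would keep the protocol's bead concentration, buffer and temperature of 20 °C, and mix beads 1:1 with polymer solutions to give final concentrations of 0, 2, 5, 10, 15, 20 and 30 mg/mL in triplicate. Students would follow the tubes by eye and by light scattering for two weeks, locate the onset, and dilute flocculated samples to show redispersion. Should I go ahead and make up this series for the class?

The 2 mg/mL onset belongs to the 100 kDa polymer, and changing the chain length changes how the attraction works. Beads stick because free coils are excluded from the gap between them, so the range of the attraction is set by coil size. That is roughly 15 nm in radius for the published polymer and only 3 or 4 nm for ours.

You might reasonably answer that smaller chains give more molecules per milligram. For hard, smooth spheres, that extra osmotic pressure nearly makes up for the thinner excluded layer, and I would expect your series, which runs to fifteen times the published onset, to catch the transition comfortably. So the lower molecular weight alone doesn't sink the plan.

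But these beads carry a soft coat of 2 kDa PEG, probably a few nanometers thick. A large coil sees that coat as a fairly thin wall. An 8 kDa coil is about as big as the coat is deep and may partly enter it, which weakens the exclusion. What attraction remains acts over the same short distance as the repulsion between the coats, and any residual charge on the beads eats into it further. The onset could therefore move a long way up, possibly beyond 30 mg/mL. Without the grafting density I can't tell you where it would land, but I see a real risk of students watching twenty-one unchanging tubes, with nothing to redisperse.

The rest looks sound. Keeping the bead concentration, buffer and temperature removes those as reasons to depart from the protocol. Bridging is unlikely, since free PEG has little reason to stick to a well-covered PEG surface. Polystyrene beads this small settle very slowly, and your polymer-free tubes would reveal any background aggregation. Two weeks is ample for beads to meet, although waiting won't rescue an attraction too weak to hold them.

I wouldn't make up this series for the class. Order a small bottle of 100 kDa PEG, which should cost little beside the beads, and use final concentrations of about 0, 0.5, 1, 2, 3, 4 and 6 mg/mL, so that students see both sides of the onset. I'm fairly confident that will work, but run one set yourself beforehand, including the dilution step.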